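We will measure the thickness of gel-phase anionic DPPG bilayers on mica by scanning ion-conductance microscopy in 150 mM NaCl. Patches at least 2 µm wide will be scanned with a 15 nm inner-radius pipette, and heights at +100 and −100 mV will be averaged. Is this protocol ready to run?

Tip broadening is the usual objection, but these patches dwarf the pipette. My concern is that a reading named for one property also responds to another, so differences in the second pass for the first. Ecologists meet this when a low forest score reflects disagreement between maps, yet is read as fewer trees.

Here height also responds to charge. The pipette's standoff is largest near zero charge and shrinks with either sign. For a strongly anionic bilayer on mica, expect both polarities to read low, and a 5 nm membrane to be reported as roughly 3 nm.

Please revise, because averaging opposite biases does not remove this error. Report their difference as a nearly linear measure of charge contrast. Obtain thickness from steps between stacked DPPG layers or, if there are none, by atomic force microscopy at about 100 pN.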